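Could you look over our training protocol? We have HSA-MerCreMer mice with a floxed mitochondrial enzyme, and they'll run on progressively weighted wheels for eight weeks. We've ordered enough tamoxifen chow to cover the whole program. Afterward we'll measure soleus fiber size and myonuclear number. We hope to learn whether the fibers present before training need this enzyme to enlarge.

Replace the chow with five daily injections ending two weeks before wheel access. Weighted running recruits satellite cells, and your driver's promoter becomes active as their offspring differentiate. Feeding tamoxifen throughout could knock out the enzyme before they fuse, leaving you blaming the original fibers for their failure. Verify deletion in untrained muscle, then use in situ hybridization to see how much transcript new nuclei restore. If much returns, unchanged growth is inconclusive. Published findings are mixed, so look for recombination in sorted differentiating cells early in training.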